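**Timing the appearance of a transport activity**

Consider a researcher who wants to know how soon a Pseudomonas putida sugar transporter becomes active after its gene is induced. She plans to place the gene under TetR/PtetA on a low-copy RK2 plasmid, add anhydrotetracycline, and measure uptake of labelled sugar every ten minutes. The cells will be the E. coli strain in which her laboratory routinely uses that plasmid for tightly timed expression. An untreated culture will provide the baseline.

An induction time course needs a promoter that is quiet beforehand. That assumption deserves attention whenever a cassette moves into a new host. A TetR/PtetA cassette can be well regulated in E. coli and still be nearly constitutive in a P. putida strain, even at low copy number. This is not universal, since laboratories obtain differing results and other Tet designs are inducible in that species. Work in P. putida therefore begins by testing the exact cassette and backbone in the chosen strain, with and without inducer.

Here, only the transporter's coding sequence comes from P. putida. The promoter, repressor, backbone and host are the combination that the laboratory already relies on for timed expression. The switch has not changed hosts, so its record in E. coli is the relevant evidence.

The ordinary design is appropriate. The researcher should split an exponentially growing culture, induce one half, and sample both on schedule. She should then normalise uptake to cell density, subtract the untreated baseline, and plot the difference against time since induction.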